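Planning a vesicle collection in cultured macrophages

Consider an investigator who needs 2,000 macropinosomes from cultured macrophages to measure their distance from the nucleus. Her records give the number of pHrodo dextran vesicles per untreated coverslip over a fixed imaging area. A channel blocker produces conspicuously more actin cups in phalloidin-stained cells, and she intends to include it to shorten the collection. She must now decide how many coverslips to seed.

The number of coverslips should be calculated from the untreated vesicle yield until the blocker has been shown to increase cargo uptake.

A cup is an intermediate. Its steady-state abundance equals initiation rate multiplied by lifetime, whereas vesicle production equals initiation rate multiplied by the fraction of cups that close. Stalled or abortive cups can raise the first quantity and leave the second unchanged. Intact Hydra illustrates the divergence: 50 µM gadolinium chloride markedly increases cups, yet gives no detectable increase in dextran-filled macropinosomes after a 20-minute pulse. The evidence there is limited, a modest change is not excluded, and the mechanism is unresolved. In macrophages both readouts might rise together, but this must be measured.

First, match the readout to the stage required. Phalloidin and LifeAct report cups, and dextran retained after washing reports engulfment. Only the latter supplies an effect size for this project.

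Second, divide the target by control vesicles per coverslip for the same imaged area. A yield of 100 would call for 20 coverslips, treated or untreated. Seeding only four in expectation of a fivefold gain would supply about 400 vesicles if uptake were unchanged.

Third, obtain that baseline from the preparation actually to be used, since handling and culture conditions can alter both the baseline and the response.

Fourth, reduce the number only after a cargo pilot shows a gain. Pulse treated and control cells in parallel, wash, and image promptly. Use at least three independent preparations, and analyze coverslips as nested within them.

Finally, check vesicle yield in the first treated batch. If cups and cargo disagree, film actin and dextran together at intervals much shorter than a cup's life, and score the fraction of cups that leave a filled vesicle. Repeat the pulse with a pH-insensitive dextran, because pHrodo brightens in acid and can miss poorly acidified vesicles.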